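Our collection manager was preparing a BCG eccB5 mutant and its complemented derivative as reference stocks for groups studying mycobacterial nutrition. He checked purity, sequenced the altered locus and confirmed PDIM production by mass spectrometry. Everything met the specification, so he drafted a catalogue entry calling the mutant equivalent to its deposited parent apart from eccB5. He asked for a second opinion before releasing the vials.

The entry promises more than his checks establish. Losing an ESX-5 core gene is normally lethal, but a permeable outer membrane can rescue the cell. A viable isolate may therefore carry an additional defect, and finding PDIM eliminates just one candidate.

Release testing should include a functional comparison of the deposited parent and both derivatives. He should seed triplicate soft-agar overlays on 7H10, add discs loaded with 200 µg ampicillin and 25 µg clavulanic acid, and calculate inhibition areas as π × (diameter/2)² when the lawns close. As the recipe is borrowed from M. marinum, he must first show that it resolves the parent from a leaky BCG control.

Enlarged zones in both derivatives, with PE_PGRS secretion restored in the complemented one, point to a secondary defect. The catalogue should then flag the background and tell users to attribute only complemented phenotypes to eccB5. Parent-sized zones pass, although he should reconfirm gene inactivation and cannot exclude other mutations. How often PDIM-positive stocks leak is unknown, and the concern in BCG is an extrapolation.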